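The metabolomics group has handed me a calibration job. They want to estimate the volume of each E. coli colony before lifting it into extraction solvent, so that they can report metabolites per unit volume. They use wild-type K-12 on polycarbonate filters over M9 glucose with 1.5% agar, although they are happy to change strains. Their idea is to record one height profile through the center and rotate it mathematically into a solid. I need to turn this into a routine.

A single profile represents a colony only if the colony is axially symmetric, and motile E. coli on a filter need not grow that way. The hard agar is underneath the membrane and does not stop cells moving on top, plausibly in a liquid film. With a skewed colony, my volume would depend on which direction I scanned.

I will therefore make a ΔfliC parent, which lacks flagellin, and use it for the controls and all later strains. I will keep flu, fimA and the other adhesin and matrix genes, because reproducibility does not require deleting them and their loss could change shape.

My routine will be as follows.

1. I will add a constitutive fluorescent marker to the parent's chromosome.
2. After five hours in LB, I will dilute about 1:5,000 into M9 with 0.5% glucose. Cultures will shake for 16–22 hours at 37°C, with back-dilution keeping OD600 under 0.6.
3. I will filter cells onto sterile membranes and check microscopically that they lie singly and far apart.
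4. Each membrane will go straight onto 8 mL of their agar in a 35 mm dish, cells upward, at 37°C.
5. At 24 hours I will image wild type and ΔfliC, examining roundness, agreement between scan directions, and overlap between independent replicates.
6. Once symmetry holds, I will calculate V = 2π∫r h(r) dr, where h is the outer surface height at radius r. Counting fluorescent voxels would miss the dark, anoxic core.
7. I will fix the harvest age, since growth becomes linear at around 24–32 hours.

Step 5 is essential because the evidence for the deletion is qualitative and comes from PVDF. Polycarbonate may behave differently, so I will include 5 mm discs of 0.45 µm PVDF as a reference. If the group later studies motility or architecture that depends on flagella, this parent will be unsuitable.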